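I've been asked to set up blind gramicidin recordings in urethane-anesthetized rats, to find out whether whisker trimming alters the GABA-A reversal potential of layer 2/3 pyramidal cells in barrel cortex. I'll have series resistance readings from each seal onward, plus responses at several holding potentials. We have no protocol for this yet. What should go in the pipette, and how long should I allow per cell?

My instinct is to wait 30–60 minutes, as in slices, but that could spend most of a session on failures. In mouse visual cortex in vivo, successful patches made with fresh, warm 80 μg/mL gramicidin reach about 50 MΩ within 10 minutes. Those still above 100 MΩ then seem not to come good.

I'll borrow that approach: warm the KCl internal to 37 °C just before use, add gramicidin to 80 μg/mL, vortex 40 seconds, sonicate 20, and back-fill. I'll time from the gigaseal, record once resistance settles below 100 MΩ, and restart if it's still above at 10 minutes. A sudden, lasting reversal shift toward 0 mV means rupture.

Is this sure to work? No. It isn't established in rats, and even in mice, slow patches may just get dropped or lost before maturing. Once my mix gives fast patches, I'll use spare approved time to follow about ten slow ones for up to an hour, counting losses and ruptures as failures. That can expose only a large benefit. If waiting yields more usable cells per hour than restarting, I'll extend the limit. Otherwise I'll keep 10 minutes.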